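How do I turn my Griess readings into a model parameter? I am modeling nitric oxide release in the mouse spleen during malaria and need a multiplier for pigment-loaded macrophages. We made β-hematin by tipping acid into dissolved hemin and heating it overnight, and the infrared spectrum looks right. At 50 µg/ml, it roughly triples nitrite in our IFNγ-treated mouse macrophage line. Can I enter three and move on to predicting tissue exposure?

Hold off, because that multiplier may belong to your batch. Quick acidification favors clumps of crystallites around 0.1 µm, which stimulate more per microgram than parasite-sized crystals. Expect about threefold from the former and twofold from the latter, so the pigment-dependent increment in your model could differ by a factor of two. Infrared cannot distinguish them.

Look for uniform 0.8–1.0 µm crystals by scanning electron microscopy, plus Cu Kα (031) and (131) diffraction peaks about 0.3° wide at half maximum, allowing for instrument broadening. If yours fail, remake them. Stir while dissolving the hemin and while dripping in propionic acid over 20 minutes to about pH 4, then leave unstirred at 70°C for 18 hours. Wash, dry and recheck.

Don't just substitute two, either. Natural pigment carries lipids and can outdo acid-precipitated material, although that evidence is thin and lacks crystal sizes. Run your checked batch beside natural pigment at equal heme doses. Divide each 24-hour nitrite value with IFNγ by the IFNγ-only value, and base your parameter on the natural pigment ratio.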